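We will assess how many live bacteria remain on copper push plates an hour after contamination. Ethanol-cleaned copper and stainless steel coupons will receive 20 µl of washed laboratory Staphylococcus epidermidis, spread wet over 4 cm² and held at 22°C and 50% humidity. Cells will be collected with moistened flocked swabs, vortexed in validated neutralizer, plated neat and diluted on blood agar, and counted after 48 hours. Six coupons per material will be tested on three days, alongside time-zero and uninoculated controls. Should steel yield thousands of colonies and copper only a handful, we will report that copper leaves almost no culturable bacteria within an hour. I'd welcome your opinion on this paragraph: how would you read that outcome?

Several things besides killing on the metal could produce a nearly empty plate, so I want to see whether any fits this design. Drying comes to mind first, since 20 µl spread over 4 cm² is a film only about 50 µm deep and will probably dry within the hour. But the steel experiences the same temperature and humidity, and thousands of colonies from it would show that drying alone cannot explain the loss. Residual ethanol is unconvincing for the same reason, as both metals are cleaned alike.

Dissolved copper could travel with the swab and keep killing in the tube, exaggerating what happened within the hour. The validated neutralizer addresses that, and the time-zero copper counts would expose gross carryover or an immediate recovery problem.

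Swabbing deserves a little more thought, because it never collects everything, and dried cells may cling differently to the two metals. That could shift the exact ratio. Adhesion alone seems unlikely to turn thousands into a handful. Still, would another way of culturing the same surface give the same answer? Your wording assumes so, and every control here relies on the one swabbing procedure.

Nothing in the design predicts a large disagreement, but one has turned up when sampling methods were tested on copper. Direct contact plates often recover orders of magnitude more colonies than swabs from copper, yet about the same number from steel. The likely, though unproven, cause is that copper-injured cells revive when laid straight onto gel and do not survive rubbing and vortexing. A neutralizer would not prevent that loss. The evidence is limited to a few laboratory strains applied wet, but that is just your kind of experiment.

I would read your outcome as showing that few bacteria are recoverable by swabbing, with a real risk that many culturable cells remain. Before claiming more, press hydrated Petrifilm onto additional, unswabbed coupons of both metals at one hour, matching area and incubation. Compare copper with steel within each method, and let the contact counts decide whether "almost no culturable bacteria" is justified.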